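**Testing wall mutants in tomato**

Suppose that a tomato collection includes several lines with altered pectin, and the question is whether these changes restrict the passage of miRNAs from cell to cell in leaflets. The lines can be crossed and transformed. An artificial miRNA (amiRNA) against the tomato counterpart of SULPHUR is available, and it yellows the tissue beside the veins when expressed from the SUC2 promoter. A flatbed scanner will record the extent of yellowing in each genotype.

The usual approach is to compare vein halos, but this can make a defective line look nearly normal. Part of each halo comes from RNA that entered the phloem of older leaves, largely through primary plasmodesmata, and was unloaded in young ones. That supply can conceal a shortage of secondary plasmodesmata.

Move the source to the epidermis instead. This layer has little chlorophyll, so the amiRNA must cross secondary plasmodesmata into the mesophyll to cause visible bleaching. Support for the design is limited and comes from Arabidopsis, which makes validation in tomato essential.

1. Confirm with a cell-autonomous marker that ATML1, or a tomato equivalent, is confined to the epidermis. Use it to drive the amiRNA.
2. From several single-locus transformants, keep a fertile one with pale blades and green veins.
3. Verify that tagged P19, a small RNA duplex binder, lessens bleaching when expressed in mesophyll, and that a non-binding version does not.
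4. Cross the same insertion into each mutant. Compare the chlorotic fraction of leaf area with the reporter parent's at equal transgene dose. Expect only partial regreening, since wall enzymes are often redundant.
5. Calculate mesophyll amiRNA divided by epidermal amiRNA. A value below the parent's suggests restricted movement even when total abundance has fallen, so never reject a line on abundance alone. A hemizygous reporter shows what lower dose does by itself.
6. Establish that AGO1 loading is unchanged. Ideally, target mRNA rises in whole leaflets while remaining at the parental level in epidermis.
7. Pull down mesophyll P19 and normalise the bound amiRNA to miR159 to measure arrival.
8. Assess general connectivity by carboxyfluorescein passage from the upper to the lower surface, and by plasmodesmal counts between layers.

Reduced dye passage suggests that the defect extends beyond RNA. Normal graft transmission does not overturn a positive result, because a defect may be confined to one interface.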